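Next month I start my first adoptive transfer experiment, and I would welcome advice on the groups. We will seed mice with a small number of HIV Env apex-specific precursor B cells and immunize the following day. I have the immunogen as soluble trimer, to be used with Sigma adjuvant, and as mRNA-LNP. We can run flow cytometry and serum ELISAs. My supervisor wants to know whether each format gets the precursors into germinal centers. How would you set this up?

The natural first design is two intramuscular groups with draining nodes as the readout. Unfortunately, it can make functional protein look dead. With rare precursors, this formulation may produce almost no donor germinal center cells or specific IgG from muscle, although an equal dose works intraperitoneally. I would use three groups.

1. Test the protein intraperitoneally and harvest spleens. Each dose is 10 μg in 100 μL of PBS plus 100 μL of adjuvant, mixed for at least 25 minutes.
2. Put 10 μg of mRNA-LNP into the thighs, in 100 μL total within your approved limits, and harvest inguinal nodes.
3. Add intramuscular protein, also read in inguinal nodes, as your route control.

Compare the epitope-specific donor fraction of germinal center B cells on day 13. Group 1 tells you whether the protein can prime. If it is negative, check specific IgG and an intraperitoneal control with about 100 precursors per million before believing it. Support for the route effect is limited to one trimer and adjuvant in mice, and group 3 checks it for your material.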